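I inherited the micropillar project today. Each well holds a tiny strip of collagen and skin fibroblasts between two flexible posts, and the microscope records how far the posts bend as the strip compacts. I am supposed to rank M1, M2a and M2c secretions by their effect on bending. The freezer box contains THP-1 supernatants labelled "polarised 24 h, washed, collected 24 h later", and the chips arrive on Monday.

What went out with that wash? Probably most of the TNF-α, IL-1β and IL-18, since M1 cells release them early. These tubes could give me a false tie. I can't simply substitute pre-wash medium, because its LPS/IFN-γ could move the posts too.

I'll collect fresh 0–24 hour supernatants, measure their cytokines and make recombinant copies without the inducers. Each copy plus its inducers must bend the posts like the real supernatant before I rank the copies alone. The timing isn't widely established, so I'll also assay matching post-wash samples.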